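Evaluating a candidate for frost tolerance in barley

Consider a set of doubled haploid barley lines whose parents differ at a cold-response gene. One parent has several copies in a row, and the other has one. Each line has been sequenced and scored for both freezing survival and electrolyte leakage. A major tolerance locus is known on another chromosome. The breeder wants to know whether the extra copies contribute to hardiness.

Each doubled haploid line descends from one gamete, and its markers record which parent supplied each chromosome segment. They do not record how many repeats that segment now contains. A tandem array can contract or expand with its flanks intact, so even a dense scan can overlook a real dosage effect. Evidence for such masking is narrow and does not establish its frequency in barley. The first two steps check for it.

1. Count copies in every scored line, preferably using the tested plants. Mean deduplicated depth across the repeat unit, divided by depth across single-copy flanks, gives copies per haploid genome. Everything else depends on this measurement.

2. Plot counts by flanking haplotype. Calculate f, the difference between the two class means divided by the parental difference. With a linear effect, a marker test needs roughly 1/f² times as many lines, or four times as many when f is one half. Depth gives only an average, so also look for variation among plants of one line and among parental long reads spanning the array.

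3. Tabulate counts against the major-locus allele, and phenotype all available combinations. Sparse combinations support only weak conclusions.

4. Fit trait = a + b × copies + c × genotype + d × copies × genotype. Report the slope and confidence interval in each background. Analyze survival and leakage separately, as the responsive background may differ. Treat counts as categories to check for saturation.

5. Repeat the analysis among lines with the amplified parent's haplotype to distinguish dosage from neighboring variants.

6. Confirm with otherwise identical lines differing in copy number, including a single-copy line in the responsive background. Recheck their counts during the experiment.

Dismiss dosage only if these tests exclude a useful effect. If all counts match the corresponding parent, the ordinary scan adequately tests the average effect.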